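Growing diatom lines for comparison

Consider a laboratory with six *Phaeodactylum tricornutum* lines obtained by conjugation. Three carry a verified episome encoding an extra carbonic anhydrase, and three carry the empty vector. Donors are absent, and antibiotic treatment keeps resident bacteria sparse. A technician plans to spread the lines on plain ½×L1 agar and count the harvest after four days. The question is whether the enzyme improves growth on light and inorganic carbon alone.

A harvest boosted by hastily adding LB would misrepresent growth on inorganic carbon, because LB supplies organic nutrients that the diatoms or their accompanying bacteria might use.

The supplement belongs in plates used to raise recipients for conjugation. There, 5% LB gives roughly twice the cells and twice the exconjugants per cell, and a small bacterial population is no reason to withhold it. These six lines already carry their episomes, and no mating follows. There is no conjugation yield to lose, so the technician should proceed with the usual mineral medium.

1. Autoclave 10 g agar in 500 mL water. Cool to 50°C, add 500 mL sterile L1, and pour to equal depth. If selection is used to maintain the episomes, apply it equally to all lines.
2. Grow starter cultures in mineral medium under the same conditions, so that all lines begin in a similar state.
3. Examine each starter microscopically to confirm that bacteria remain sparse, and count the diatoms.
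4. Spread the same number of cells on at least three plates per line. Keep the inoculum light enough to allow several divisions.
5. Incubate at 18°C under lights for four days. Randomise plate positions, since illumination varies across a shelf.
6. Scrape each plate thoroughly into a measured volume of medium and count the cells. Multiply concentration by volume to obtain the harvest.
7. Calculate average doublings per day as log₂(harvest ÷ inoculum) ÷ 4.
8. Average the plates within each line, then compare the three enzyme lines with the three controls. The lines are the independent replicates, so report the variation among them alongside the difference between groups.

A modest harvest is acceptable here, provided it can be counted reliably, because it reflects the conditions the laboratory set out to examine.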